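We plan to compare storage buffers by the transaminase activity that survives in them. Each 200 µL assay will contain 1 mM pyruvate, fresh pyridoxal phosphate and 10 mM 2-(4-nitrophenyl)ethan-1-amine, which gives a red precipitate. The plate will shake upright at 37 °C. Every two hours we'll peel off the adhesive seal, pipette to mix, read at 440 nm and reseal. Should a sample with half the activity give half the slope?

Loss of cofactor during storage would be the usual concern, but you supply it fresh in every assay.

I would look harder at the fact that your signal is a solid. Absorbance follows concentration when light passes through something clear and uniform. Particles scatter light, clump, settle and cling to surfaces, so the reading depends on where they are as well as how much has formed. Whatever clings to a disposable surface leaves the experiment with it.

Your red product will form an opaque suspension, which is only semi-quantitative, and I can't tell you the size or direction of that error. Any product that reaches the adhesive will also be thrown out every two hours, pulling later readings down. So don't expect proportional slopes. You could misjudge how much activity a buffer preserves.

Fortunately, this particular precipitate collects on adhesive as a transparent layer that can be quantified. Seal tightly with optically clear adhesive PCR film, take a baseline, and shake the plate film side down at 600 rpm and 37 °C, with the liquid touching the adhesive. Include 0.1–1.0 mM pyruvate standards, handled identically and reacted to completion, about 24 hours, so that you can compare early slopes in concentration units. At each time point, turn the plate upright and read at 440 nm through the attached film, averaging nine positions per well. Then invert it again, keeping that one film on until the end.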